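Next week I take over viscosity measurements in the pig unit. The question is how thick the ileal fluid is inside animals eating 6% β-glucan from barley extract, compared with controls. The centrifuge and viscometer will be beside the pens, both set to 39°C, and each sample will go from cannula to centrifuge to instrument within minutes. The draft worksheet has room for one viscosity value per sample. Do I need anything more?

Barley extract makes me think of the trouble with freezer samples. When ileal digesta from pigs on this sort of diet is stored at −20°C and thawed twice, its supernatant hardly differs from the control. Give both 10 minutes at 80°C and a gap of severalfold or much more opens up. For stored material, I'd take readings on either side of that heating step and report the pair.

My samples, though, will be measured within minutes and kept at body temperature throughout. They won't see ice, a refrigerator or a freezer. Fresh, unheated digesta is the most direct sample for the question I've been asked, and it's the very reference that a stored reading would have to match.

Taking it to 80°C would tell me how the fluid behaves after a temperature it never meets in a pig. Even a big rise wouldn't displace the fresh value.

I'll use one shear rate for both diets, note the collection and reading times, and keep the worksheet's single viscosity column.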